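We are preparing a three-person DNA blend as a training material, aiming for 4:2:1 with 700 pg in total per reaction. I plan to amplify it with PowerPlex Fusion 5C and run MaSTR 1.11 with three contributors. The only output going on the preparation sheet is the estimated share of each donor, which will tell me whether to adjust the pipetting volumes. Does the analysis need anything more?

Your plan is enough. Extra care is needed when MaSTR is used to judge whether a particular person is in a three- or four-person mixture, because one contributor too many makes its Simple likelihood ratio strongly include non-contributors, and Overall is the one to report. You know the count and will interpret nobody's likelihood ratio, so that choice has no bearing here. Run it as three, check the usual diagnostics, and compare the proportions with about 57%, 29% and 14%. Adjust the volumes if they miss your tolerance.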